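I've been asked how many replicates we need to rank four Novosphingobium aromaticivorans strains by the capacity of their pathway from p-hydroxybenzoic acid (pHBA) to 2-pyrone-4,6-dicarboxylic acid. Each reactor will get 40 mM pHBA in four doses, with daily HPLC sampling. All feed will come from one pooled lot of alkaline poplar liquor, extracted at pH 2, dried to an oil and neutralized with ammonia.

Variation between wood batches is the obvious worry, but the pooled lot removes it.

What bothers me is that we're titrating everything the solvent picks up. Unwanted acids consume base just as the wanted one does, and leave its cations in the feed. A burden shared by every vessel won't show up as scatter, and replication won't average it away.

This kind of oil can carry about four ammonium per pHBA, probably because of such acids. That makes 160 mM before pH control, and conversion starts slipping around 100 mM. Organic inhibitors may add to it. I could end up with a beautifully reproducible ranking of stress tolerance, and discard the strain with the best pathway.

So the feed comes before the replicate count. I'll extract twice with equal volumes of ethyl acetate at pH 5.5, confirm recovery, and back-extract into plain water, assaying portions to know when to stop. Then I'll concentrate to about 75 mM, neutralize, and measure the ammonium-to-pHBA ratio. At 1.1, plus a provisional 0.6 for pH control, we'd finish near 70 mM ammonium. I'll size the comparison from a triplicate pilot, run only once that ratio is close to 1.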